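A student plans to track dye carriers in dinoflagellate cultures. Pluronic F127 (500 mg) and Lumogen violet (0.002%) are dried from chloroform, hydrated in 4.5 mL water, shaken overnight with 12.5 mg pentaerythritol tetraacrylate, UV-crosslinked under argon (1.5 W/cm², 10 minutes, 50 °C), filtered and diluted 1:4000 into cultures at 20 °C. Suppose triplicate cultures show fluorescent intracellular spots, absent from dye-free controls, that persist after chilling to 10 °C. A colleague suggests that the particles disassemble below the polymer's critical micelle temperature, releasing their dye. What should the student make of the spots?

The colleague's concern would apply to ordinary F127 micelles. Cooling hydrates their poly(propylene oxide) cores, and the dilution leaves only about 0.003% polymer, far below the concentration needed for micelles at either 20 °C or 10 °C. These particles, however, have been crosslinked. The hydrophobic tetraacrylate collects in the cores and is polymerised at 50 °C, when micelles are well formed, with argon preventing oxygen inhibition. The resulting network traps the chains. Cooling may swell the particles, but wholesale disassembly would require the cure to have largely failed, which nothing here suggests.

The dye is not covalently attached, so some could also migrate from intact particles into lipid droplets. Its poor water solubility favours retention in the crosslinked cores, although fluorescence alone cannot show that every spot contains a carrier. Autofluorescence is already addressed by the dye-free controls.

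The student can reasonably read the spots as dye delivered into the cells, most likely by uptake of carriers that remain intact on chilling. The case for their stability rests mainly on the crosslinking, since dye in lipid droplets would also persist at 10 °C. The critical micelle temperature of free F127 is no reason to abandon that reading.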